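A molecular modeller would naturally assume that a hydroxyl group is much the same on any molecule. So a correction to its charge distribution, tuned on small alcohols, gets applied to glucose. But there it weakens hydrogen bonding at every hydroxyl, and the simulated sugar loses some of its affinity for water.

A microbiologist just as naturally judges agar by the cloudiness of broth. Yet clear agar near a swimming Bradyrhizobium colony can contain ten million live cells per millilitre, possibly because haze hides them and some swim ahead. Both scientists have let a familiar case set the numbers for a different one.

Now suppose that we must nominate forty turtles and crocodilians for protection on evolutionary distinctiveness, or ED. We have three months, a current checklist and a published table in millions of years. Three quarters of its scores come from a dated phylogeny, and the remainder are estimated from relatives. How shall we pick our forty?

The sequenced species are our alcohols and our broth, and they probably misrepresent some of the remainder. Which way? You can't reason that out from the analogy, because it depends on the method. Genus or family means can run about 40% high, admitting the wrong animals. Sharing relatives' ED can run a third to a half low, shutting out the right ones. A hybrid can average almost correctly and still appear to inflate many turtles. Labs' results don't all agree, so you must check your own clade.

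Identify the imputed scores, then, and don't rank them as equivalent to the others. Hold the molecular topology fixed, confine each missing species to its genus or family, and sample complete dated trees. On each, divide every branch's length equally among its descendants and total each species' portions. Compare those totals with the published scores, method by method. Nominate the forty highest medians, and state how often each makes the cut.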